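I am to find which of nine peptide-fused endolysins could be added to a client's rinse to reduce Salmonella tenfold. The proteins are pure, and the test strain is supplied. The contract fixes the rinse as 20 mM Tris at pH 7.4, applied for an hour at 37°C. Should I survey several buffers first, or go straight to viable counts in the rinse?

Nine different candidates in one solution makes me pause, since a common recipe undersells those suited to another. Some eggplant lines seem unable to make pollen embryos until their culture medium is changed. Similarly, a fusion can fail in Tris at pH 7.4 yet kill in HEPES or at pH 8.0, so calling it inactive would require varying buffer, pH and time.

But that misleads only if my verdict extends beyond the conditions tested, and the contract fixes those. An enzyme that works only in HEPES is still no use to this client.

I'll test directly in the rinse for an hour at 37°C, with storage-buffer controls and three independent cultures. Anything short of tenfold killing gets recorded as unsuitable for this use.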